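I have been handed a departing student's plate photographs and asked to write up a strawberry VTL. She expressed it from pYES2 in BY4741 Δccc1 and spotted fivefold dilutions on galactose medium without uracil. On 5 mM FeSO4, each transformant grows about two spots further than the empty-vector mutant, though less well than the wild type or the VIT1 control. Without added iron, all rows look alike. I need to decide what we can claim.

Ordinarily I would score the candidate against empty vector and report the outcome. The weakness of that reading arises when a VTL shows nothing in BY4741, because that background can hide rescue that appears in the W303 derivative DY150. The evidence for this is slim, but I would retest such a negative in DY150 before interpreting it.

Here, however, the strawberry construct visibly improves growth. The concern is about missed rescue, and this rescue has been seen. I have no reason to request another strain, so I will proceed normally.

1. I will confirm from her records that the wild type and mutant controls carried empty vector and that all rows share one background.
2. I will document the equal growth without added iron, which argues against uneven loading or a general growth advantage.
3. I will check that high iron clearly suppresses the empty-vector mutant while wild type and VIT1 grow. Only poor separation would call for an iron titration.
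4. I will record the last visible dilution for each transformant beside the empty-vector mutant on the same plate. Two fivefold steps represent a 25-fold difference in inoculum, which I should not present as a transport rate.
5. I will call the rescue partial. Falling short of wild type does not cancel an improvement over the mutant.
6. I will show both plates and give the strain, vector, medium and iron concentration in the legend.

My claim will be that the strawberry VTL partially complements Δccc1 in BY4741, supporting a role in removing iron from the cytosol. These plates cannot tell me whether the iron enters the vacuole or leaves across the plasma membrane. They also leave open which other metals the protein handles and where it sits in strawberry cells. With those limits stated, I can write the section from the data in hand.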